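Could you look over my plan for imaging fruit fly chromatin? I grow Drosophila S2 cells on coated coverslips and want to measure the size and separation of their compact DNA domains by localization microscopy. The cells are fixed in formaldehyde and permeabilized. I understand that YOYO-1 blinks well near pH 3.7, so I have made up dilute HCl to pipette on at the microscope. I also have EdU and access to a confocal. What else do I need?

Fixed nuclei can shrink substantially when their pH falls suddenly, even in a solution so low in salt that you would predict swelling. Losing roughly 40% of the volume in ten minutes is a reasonable expectation, along with high background and rapid bleaching. That figure rests on limited evidence from human cells, so it may differ in flies. Put the HCl aside and let acid form slowly on the coverslip, which distorts much less.

1. Give new cultures an EdU pulse of about 12 minutes. Fix and permeabilize them, then attach a dye spectrally separate from YOYO-1.
2. Treat with RNase, stain with about 12 nM YOYO-1 for 45–60 minutes so that it reaches the nuclear center, and wash.
3. Take 3D confocal stacks in PBS and save the positions.
4. Seal the cells in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. This removes oxygen and slowly makes gluconic acid. Freshness matters, because an old mixture is already acidic and delivers the same shock. Pyranose oxidase will not work, since it does not acidify.
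5. Follow pH in a parallel preparation. It should pass below 4 around three hours and settle near 3.7 by five. This slow descent is what protects your measurement most.
6. Record when fluorescence is down to roughly 20% and separate flashes appear under 1–2 kW/cm² near 490 nm.
7. Restack the saved nuclei and compare volumes, focus counts and nearest-neighbor distances between EdU centroids. Expect to detect about a tenth fewer foci, which pushes distances upward without any swelling.

Report your domain measurements without a shrinkage factor, alongside these checks. They will show how well fly nuclei keep their overall structure, though they cannot prove preservation at the finest scales.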